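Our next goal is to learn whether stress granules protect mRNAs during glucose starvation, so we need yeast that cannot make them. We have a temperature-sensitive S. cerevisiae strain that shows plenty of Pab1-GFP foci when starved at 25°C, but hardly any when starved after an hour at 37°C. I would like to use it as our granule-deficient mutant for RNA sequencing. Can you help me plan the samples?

Confirm the defect before paying for libraries, because even normal yeast can lose this granule response after an hour at 37°C. Give mutant and parent just 10 minutes in preheated 37°C medium, followed by 10 warm minutes without glucose, alongside fed and 25°C samples. Sequence only if the parent keeps nearly its usual response while the mutant loses substantially more. That check matters because support for the timing is slim. A weak parent needs gentler heating, with starvation unchanged. If the brief shift leaves the mutant normal, test an hour at 33°C.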